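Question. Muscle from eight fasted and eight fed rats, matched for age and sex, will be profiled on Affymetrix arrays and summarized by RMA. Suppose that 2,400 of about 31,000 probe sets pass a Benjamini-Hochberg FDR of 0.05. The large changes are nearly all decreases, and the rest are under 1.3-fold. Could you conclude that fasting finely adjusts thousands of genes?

Model answer. Multiple testing is the familiar objection, but the FDR procedure already addresses chance hits. The telling feature is a mass of small effects beside large ones of a single sign. Imposing a common distribution on such data probably shifts constant quantities according to their magnitude, and significance cannot distinguish a consistent shift from biology. The strong decreases here could thus be accompanied by spurious changes that exaggerate fasting's reach.

The conclusion must wait, since intensity-dependent skew left after RMA can explain most of such a list. Plot the log2 group difference (M) against average expression (A). If the bulk curves away from zero, choose 5,000 non-control probe sets by four rounds of re-ranking and discarding those with the highest rank variance across all arrays. Using only these, fit each array's M-versus-A lowess curve (span 0.25) against a trimmed-mean reference. Subtract it throughout, retest, and base any claim on the corrected list.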